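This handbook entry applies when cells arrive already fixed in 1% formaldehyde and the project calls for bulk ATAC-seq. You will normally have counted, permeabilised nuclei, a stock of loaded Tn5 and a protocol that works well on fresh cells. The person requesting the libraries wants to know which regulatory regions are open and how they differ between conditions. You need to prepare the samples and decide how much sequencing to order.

1. Choose the tagmentation temperature from the biological question. Use 55 °C when promoters come first, because it raises transcription start site (TSS) enrichment in fixed nuclei by around half. Experience with fresh cells misleads here, since the same heat lowers their enrichment. Consider 37 °C when enhancers or cost come first, because 55 °C slightly reduces enhancer coverage and increases mitochondrial reads. A benefit at CTCF sites is possible but unsettled.

2. Pilot both temperatures on unfamiliar material. The evidence is limited, and other cell types, stronger fixation or paraffin embedding could change the outcome.

3. Resuspend 20,000 nuclei in 6.6 µL PBS containing 0.04% BSA. Scale all volumes with input to preserve the proportions.

4. Mix in 10 µL 2× Omni or Nextera buffer, 2 µL water, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20 and 1 µL loaded Tn5. Commercial and activity-matched homemade enzymes are both suitable. Do not substitute THS buffer, which changes the profile.

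5. Run the reaction for 30 minutes at the chosen temperature in a thermocycler, unshaken.

6. Release the crosslinked DNA by adding 60 µL of 10 mM Tris, pH 8.5, with 0.067% SDS and 1.33 mg/mL proteinase K. Shake at 1,000 rpm and 65 °C for 15 hours before purifying.

7. Judge the pilot on TSS enrichment (peak aggregate TSS coverage divided by coverage 2 kb away), mitochondrial fraction and nuclear reads in peaks, then examine your target elements. Use independent or pooled peaks, because individual peak calls depend on depth. Reads in peaks alone will conceal the improvement, and sub-nucleosomal fragment share is an unreliable guide.

8. Order at least the desired nuclear reads divided by (1 − mitochondrial fraction), since about half of a fixed library may be mitochondrial.

9. Keep the temperature constant across the project, because it alters apparent motif accessibility.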